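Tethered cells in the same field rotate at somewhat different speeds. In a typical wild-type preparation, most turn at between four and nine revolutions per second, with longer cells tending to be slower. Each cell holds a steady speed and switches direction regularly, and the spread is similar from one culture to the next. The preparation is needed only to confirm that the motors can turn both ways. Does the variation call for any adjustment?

No adjustment is needed. Four to nine revolutions per second is a normal spread for tethered cells. The motor delivers roughly constant torque at this load, so speed depends mainly on drag, which rises with cell length and with the distance of the tether from the cell's center.

Steady rotation with regular switching already shows that the motors turn both ways. For your records, film 10 to 20 freely rotating cells for about a minute each, note how many switch, and carry on with the experiment.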